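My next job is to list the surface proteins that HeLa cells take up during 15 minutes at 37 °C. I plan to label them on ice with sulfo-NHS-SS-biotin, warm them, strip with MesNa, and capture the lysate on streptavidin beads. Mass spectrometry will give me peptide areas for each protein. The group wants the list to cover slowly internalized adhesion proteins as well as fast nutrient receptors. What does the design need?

Above all, I need labeled cells that are stripped without ever being warmed. Some surface biotin survives MesNa, and the beads capture it along with internalized biotin. Calling all of it endocytosed would inflate uptake, especially for my adhesion proteins. Labs get different residuals, from under 0.1% to around 2% or more, so I must measure mine.

I'll fix and permeabilize four samples, stain with fluorescent streptavidin, and run flow cytometry: unlabeled, cold unstripped, never-warmed stripped, and warmed stripped. After subtracting the unlabeled background, I'll divide by the unstripped total. The never-warmed value is r, and the warmed value minus r estimates uptake, f. The contaminating share is r(1 − f) / [f + r(1 − f)]. If both are 2%, half my signal is surface label. Individual proteins needn't match the bulk values.

Working at 0–4 °C with Mg/Ca-PBS washes, I'll strip three times in darkness with 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Then I'll rinse, quench with 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.

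If the residual matters, I'll mask it on the cold, intact cells with 25 µg/mL free streptavidin in Mg/Ca-PBS with 1% BSA for 30 minutes. Extensive washing must precede reductant-free lysis, or spare streptavidin will bind internal biotin. The never-warmed signal should fall while subtracted uptake holds. If it doesn't fall, I'll look for damaged cells or accidental warming.

Masking works on HeLa cells, but whether it lasts through lysis and capture is unproven. An identically processed, never-warmed control therefore goes to the spectrometer regardless. I'll subtract its peptide areas before taking ratios and distrust proteins near that background.

Unless contamination is negligible even for the slow proteins, I will mask, verify and subtract.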